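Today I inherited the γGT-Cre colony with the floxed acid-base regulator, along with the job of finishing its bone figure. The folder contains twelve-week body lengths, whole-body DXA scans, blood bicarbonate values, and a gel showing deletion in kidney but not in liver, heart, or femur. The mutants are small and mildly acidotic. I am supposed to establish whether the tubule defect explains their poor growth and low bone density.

Above all, I need spine in its own tube for deletion PCR. I was about to let that femur lane stand for every bone, which would be wrong. Limbs and spine have separate embryonic origins, and this driver can hit the spine with nothing showing in long bone. A few wedged vertebrae could shorten a mouse and push projected density either way.

I'll dissect several mutants, including any crooked ones, and try to separate cord from vertebrae. Cortex, femur, intestine, and endocrine glands go on the same gel, with ear as my germline check. I'll also score newborn tails and X-ray all genotypes, however normal they look.

The figure needs separate limb panels. If the spine has recombined, I'll mark length and total density as possibly confounded and lean on femurs, minerals, and hormones. Reporter mapping, expression checks, and an inducible tubule driver would follow.

I only know of this problem with one other gene, so I can't assume deformities here. Acidosis could also be harming bone alongside a local defect.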